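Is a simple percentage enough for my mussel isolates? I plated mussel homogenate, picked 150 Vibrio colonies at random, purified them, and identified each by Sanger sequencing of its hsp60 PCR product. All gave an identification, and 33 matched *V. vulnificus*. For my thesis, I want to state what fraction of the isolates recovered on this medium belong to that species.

Yes, report 33/150, or 22%, with a binomial confidence interval. Percentages based on hsp60 become misleading when DNA from a mixed community is amplified together and reads stand in for cells. There, *V. vulnificus* tends to be overrepresented, perhaps because of its two gene copies and primer affinity. You identified purified colonies individually, so each counts once however strongly it amplified, and no correction is needed. A 95% Wilson interval runs from about 16% to 29%. Describe the result as the share of isolates recovered on your medium, just as you intended.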